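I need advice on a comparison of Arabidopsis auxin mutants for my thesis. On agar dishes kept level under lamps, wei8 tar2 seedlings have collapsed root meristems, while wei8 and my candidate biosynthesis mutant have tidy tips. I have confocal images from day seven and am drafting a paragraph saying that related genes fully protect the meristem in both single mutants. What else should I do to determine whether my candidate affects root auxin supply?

Hold that paragraph until you have tried upright plates with a transfer from dark to light. Under that treatment, wei8 alone can lose meristem organization and normal gravitropism despite having functional TAR2. Your level dishes show protection in just one mild environment.

Line up your candidate with wild type and wei8 on several plates, stratify, and induce germination. Keep them vertical at roughly 22°C, wrapped in foil for the first three days and unwrapped in constant light for the next four.

Take pictures before lifting any seedlings. Record length and the ratio of vertical drop to length, then stain with propidium iodide to assess meristem size and how often tips degenerate.

The evidence comes mostly from pictures of wei8, and your candidate may behave differently. Check that wei8 deteriorates while wild type stays healthy, and retune orientation and lighting if it does not. Should your candidate collapse too, you need not invoke another mutation, but verify auxin shortage by measurement or rescue. Present both environments in the thesis, clearly labeled.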